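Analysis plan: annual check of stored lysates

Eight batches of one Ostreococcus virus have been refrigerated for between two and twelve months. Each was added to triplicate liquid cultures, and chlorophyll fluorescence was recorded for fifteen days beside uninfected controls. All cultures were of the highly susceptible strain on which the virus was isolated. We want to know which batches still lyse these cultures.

Parallel soft agarose tests are needed when mapping host range, because less susceptible strains can survive in liquid yet clear on plates. This check involves only the highly susceptible isolation host, on which the formats are expected to agree, so the liquid readings are sufficient. We will divide infected by control fluorescence at each time point and inspect the full curves, allowing for delayed decline or regrowth. Batches that reproducibly collapse their cultures will be recorded as active, and the others as giving no detected lysis at the dose used.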